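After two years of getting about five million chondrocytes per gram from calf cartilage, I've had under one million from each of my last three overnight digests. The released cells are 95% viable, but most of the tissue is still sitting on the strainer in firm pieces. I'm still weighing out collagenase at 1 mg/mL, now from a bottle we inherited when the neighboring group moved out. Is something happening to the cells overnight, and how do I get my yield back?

The inherited collagenase is the likely culprit. Firm pieces and 95% viability suggest that your cells are fine but still trapped in matrix. Activity per milligram varies between types and lots and falls with damp or poor storage, so 1 mg/mL may now be a much smaller dose.

- Compare its type and units per milligram with your old lot's certificate. Ideally, buy fresh enzyme of your previous type, usually type II, and match your old units per mL.
- To confirm, digest equal weights of one mince overnight with fresh enzyme and with the inherited bottle at 1 and 3 mg/mL. If only fresh enzyme works, discard the bottle. If 3 mg/mL also works with good viability, you can use that dose.
- If fresh enzyme fails too, check that the medium contains calcium and is at 37°C, with 1 to 2 mm pieces agitated in about 10 mL per gram. Pretreating with 2 mg/mL pronase for an hour helps open stubborn matrix.

Next time pieces remain, collect the released cells and give the residue another three to four hours in fresh enzyme, which should recover many of the rest. Once a lot works, reserve more, and let the bottle reach room temperature before opening to keep the powder dry.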